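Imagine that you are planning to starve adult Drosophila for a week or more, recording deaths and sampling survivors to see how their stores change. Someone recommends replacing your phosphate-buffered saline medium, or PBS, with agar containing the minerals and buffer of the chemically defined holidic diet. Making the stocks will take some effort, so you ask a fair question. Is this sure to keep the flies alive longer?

For adult females at 29°C, in the laboratory genotype where the effect is established, yes. They live longer on mineral agar than on PBS, lasting up to about ten days. Choose PBS for those flies and you give up sampling time. The benefit is said to be smaller in males, and it has yet to be demonstrated in wild-type strains, at other temperatures or over plain water agar.

Here is how you set it up. Prepare 2% agar with the holidic diet's ions, trace metals and acetic acid buffer, working from the published recipe for the mineral amounts. Leave out sugars, amino acids, lipids, lipid-related metabolites, nucleic acids and vitamins. The buffer contributes 10 kcal per litre of finished medium, and those few calories do not explain most of the extra survival.

Place 15 mated females in each vial at 29°C and 65% humidity. Move them to fresh vials every second day, and count the dead twice a day. Take a fed baseline, then sample survivors on days 3, 5 and 7. If a line is sensitive to starvation, sample it by day 2 as well. Any groups you compare must be on the same medium.

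Now, what does a death tell you? You will be tempted to say that the fuel ran out. But we have just changed survival by changing the agar, and we do not know that the longer life reflects reserves any more faithfully. Whichever medium you use, measure triglyceride and glycogen in dying flies before making that claim.

So make mineral agar your default for long fasts. If your flies or conditions differ, divide one batch between it and your usual medium, both at 2% agar, with a few vials of 15 on each, and score deaths morning and evening. Stay with your usual medium if you see no gain, and switch if the flies on mineral agar live longer.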